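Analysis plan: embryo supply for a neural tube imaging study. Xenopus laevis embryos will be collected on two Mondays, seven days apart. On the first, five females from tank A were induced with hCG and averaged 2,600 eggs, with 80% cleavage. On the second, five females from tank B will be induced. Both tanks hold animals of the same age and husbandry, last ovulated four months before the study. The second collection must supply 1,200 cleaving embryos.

The second collection will be planned at the observed cleavage proportion of 0.80. A lower figure would be appropriate if the same females were induced again after seven days. Such animals lay about as many eggs as before, but their eggs may fertilise less well, and about two-thirds of the earlier proportion is a cautious, though uncertain, allowance. Here the second Monday uses tank B, whose females have rested for four months. The week between collections is therefore not a recovery interval for any animal, and no reduction will be applied.

The number of eggs required is the embryo target divided by the expected cleavage proportion, giving 1,200 / 0.80 = 1,500. These will be drawn from all five females, with each clutch in separate dishes because individual clutches vary widely. Cleavage will be scored early in about 200 eggs per female, and further eggs will be fertilised if the projected total falls below target. Egg counts and cleavage proportions will be reported by female and collection date.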